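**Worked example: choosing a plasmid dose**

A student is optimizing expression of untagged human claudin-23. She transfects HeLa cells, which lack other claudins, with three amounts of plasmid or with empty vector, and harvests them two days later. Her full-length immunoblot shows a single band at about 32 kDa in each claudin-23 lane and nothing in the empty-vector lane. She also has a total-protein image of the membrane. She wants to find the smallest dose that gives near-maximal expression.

Band position needs special care when an antibody tested on transfected cells is carried over to native protein in an epithelium. There, claudins may form assemblies that survive SDS and run far above the monomer, so the band has to be identified by depletion.

This experiment involves no such change of system. Every sample is a HeLa culture whose only claudin comes from the plasmid. The sole band lies at the monomer mass, and its absence from the empty-vector lane ties it to the construct. The student can read it as claudin-23 and proceed with ordinary densitometry, without any knockdown.

She should select an unsaturated exposure within the linear range, place equal boxes around the 32 kDa bands, and subtract local background. She then divides each value by the total-protein signal for its lane and plots the result against plasmid amount. After repeating the transfection independently, she chooses the lowest dose at which expression levels off and the cells remain healthy. If the signal is still climbing at the highest dose, she extends the series.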